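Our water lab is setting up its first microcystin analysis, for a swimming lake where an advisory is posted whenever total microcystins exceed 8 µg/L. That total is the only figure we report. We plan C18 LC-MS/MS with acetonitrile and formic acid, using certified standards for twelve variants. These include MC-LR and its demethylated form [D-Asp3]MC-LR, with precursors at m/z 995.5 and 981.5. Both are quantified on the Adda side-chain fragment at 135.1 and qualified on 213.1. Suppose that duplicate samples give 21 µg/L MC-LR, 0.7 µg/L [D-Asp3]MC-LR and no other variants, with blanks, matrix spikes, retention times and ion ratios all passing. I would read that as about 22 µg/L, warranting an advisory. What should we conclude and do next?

The measured sum is 21.7 µg/L, about 2.7 times the advisory threshold. For the decision to be wrong, the method would have to overstate the total by nearly 14 µg/L, so only an error in MC-LR itself could matter.

Cross-talk between the two variants is one candidate, because they share both fragments. Their precursors differ by 14 mass units, however, and are easily separated by the quadrupole. The minor peak could also be another demethylated isomer with similar retention. Neither possibility changes the outcome, since only the total is reported and discarding that peak entirely still leaves 21 µg/L.

Matrix enhancement would need to inflate the MC-LR signal more than 2.6-fold, which the passing spikes rule out. Carryover or contamination on that scale should have appeared in the blanks. An unrelated compound would have to match the precursor, retention time and ratio of both fragments against a certified standard, which is very unlikely. Detector saturation would generally make the reading too low. Ordinary analytical uncertainty of 20 to 30% leaves the result at about 15 µg/L or more.

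The remaining question is what the method misses. Far more than twelve microcystin variants are known, and any outside the panel would go uncounted, as would toxin left inside unbroken cells. Both could only raise the true total. They might matter for a result just below 8 µg/L, but they cannot reverse this one. Likewise, a patchy bloom could give different values elsewhere on the lake without undoing the exceedance in the water sampled.

The proposed reading is sound, and confidence in the exceedance is high. The lab should report about 22 µg/L total microcystins, as the sum of the variants measured, and post the advisory now. No further confirmation is needed first.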